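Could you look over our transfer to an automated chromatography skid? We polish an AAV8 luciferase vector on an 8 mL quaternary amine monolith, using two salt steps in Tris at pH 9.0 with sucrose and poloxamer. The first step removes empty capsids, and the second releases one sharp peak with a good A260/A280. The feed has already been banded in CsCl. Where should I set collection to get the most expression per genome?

Add 10 mM MgCl₂ to your equilibration, wash and elution buffers before setting any window. Some full capsids expose the negatively charged VP1-unique region (VP1u) and appear less potent. They survive CsCl banding, and without magnesium they largely coelute with normal AAV8, so trimming will miss most of them. The customary 2 mM is unverified for this serotype.

Dilute the feed in salt-free, magnesium-free buffer to keep conductivity low. Temporarily replace your steps with a linear gradient to about 250 mM NaCl, then strip. Look for residual empties, the main full peak and a late peak. If the last is unresolved on your column, compare 2, 5 and 10 mM magnesium in small runs.

Set your product step to leave the late peak behind, whatever its A260/A280, and neutralize promptly. Reinject both fractions to confirm that each keeps its elution conductivity.

Expect a gain of about a fifth at best. Evidence for the potency difference is thin, so compare luciferase output at several matched genome doses before fixing the program.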